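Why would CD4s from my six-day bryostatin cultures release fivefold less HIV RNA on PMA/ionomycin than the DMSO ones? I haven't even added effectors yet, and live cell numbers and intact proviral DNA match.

Most likely, bryostatin has left the cells refractory to PMA. Both act through PKC, and prolonged bryostatin exposure causes PKC degradation, so the same number of proviruses can yield much less RNA without any infected cells dying.

I'd consider these explanations, in order:

1. The cells are desensitised. Restimulate both groups with PMA/ionomycin and measure phospho-ERK at 15 minutes, or intracellular TNF and IL-2 after five hours with brefeldin A. A weaker response after bryostatin supports this, and shorter exposure with a longer rest is the fix. CD69 is less helpful because it may still be raised from pretreatment.

2. The readily inducible proviruses have already fired, and those cells have died. They are such a small share of intact proviruses that the DNA count could miss their loss. Suspect this if activation is normal but HIV output stays low after resting, especially if RNA appeared in the six-day supernatant. That would be a real bryostatin effect, and effectors would need to be present early to add to it.

3. You are recovering different cells. Bryostatin downregulates CD4, so positive selection after treatment can lose the strongest responders. If that's your method, switch to negative selection and check purity by gating on CD3-positive, CD8-negative cells.

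For the next run, compare DMSO, continuous bryostatin and an overnight pulse (around 10 nM) followed by three washes and rest until day six. Keep antiretrovirals in throughout. Split each into unstimulated, PMA/ionomycin and anti-CD3/CD28 wells, ideally with at least four replicates of a million cells, since a few producers can dominate a well. Rescue by the pulse or CD3/CD28 favours desensitisation. Failure to rescue doesn't exclude it, because bryostatin washes out poorly and TCR signalling also uses PKC.

When you add effectors, compare them against bryostatin plus a matched non-targeting control, or this fivefold drop will look like killing. The drop may also hide real killing and differ between donors, so keep DMSO and bryostatin-only arms for each. Where bryostatin alone lowers RNA beyond replicate variation and effectors add nothing, keep the donor in your analysis but call the result inconclusive. If the control stays too low to measure a further reduction, extend the rest or use viral outgrowth with repeated stimulation.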